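Seeing a receptor on an SMI-32-stained neuron, a cortical anatomist would assume that pyramidal cells express it. In macaques, though, that antibody also picks out some large, many-branched cells that are probably interneurons. These few could explain every instance of overlap.

A gut immunologist can be misled by Ly6G, the usual badge of mouse neutrophils. Healthy distal colon stains strongly while containing hardly any, because its lining makes the protein. Both observers have a real signal and risk giving it to the wrong owner.

**Exercise**

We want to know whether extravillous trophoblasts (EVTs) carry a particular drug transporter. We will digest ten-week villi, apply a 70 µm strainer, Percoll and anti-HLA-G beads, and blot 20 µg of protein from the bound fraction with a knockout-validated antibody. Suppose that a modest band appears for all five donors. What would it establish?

**Solution**

Ownership of the band rests on a single identifying molecule. When a second population is selected with the first, even a small amount can supply a feature that the first lacks entirely.

Read HLA-G for SMI-32 or Ly6G, and the transporter for the receptor. The overlooked population is fragmented syncytiotrophoblast, which stains weakly for HLA-G and follows EVTs through this whole procedure. Unlike the colon lining, it has not been proved to make the marker, and trapping may contribute. The band would place the transporter in the eluate, but EVTs might have none.

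A blot offers no cell shapes to check, so use shape beforehand. View the eluate by bright field with Hoechst, and distinguish mononucleated EVTs from fragments of 25–80 µm containing several nuclei. Separate them by micropipette or, if there are too many, trial a mesh of about 20 µm. Filtration is unvalidated and may lose large EVTs, so recount afterwards. Then blot both fractions, and credit EVTs only if the band persists in the cleaned cells.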